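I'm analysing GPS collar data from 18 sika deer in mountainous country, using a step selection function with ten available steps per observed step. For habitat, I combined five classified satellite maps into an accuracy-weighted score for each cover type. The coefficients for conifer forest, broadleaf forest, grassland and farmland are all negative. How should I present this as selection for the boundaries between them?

Start by mapping the largest class score in each pixel, and extract it at the ends of observed and available steps. Include every land class, even any you dropped from the regression, and leave out open water. Within each matched set, subtract the mean available value from the observed value, then summarise those differences by deer. Available steps supply your benchmark, because no universal threshold exists.

This matters because your scores partly count votes. Where the five maps split, as they may on shaded slopes, no class scores highly. Deer using such slopes could produce four negative coefficients without going near a boundary.

If the differences are mostly negative, and strongly selected areas match the low patches on your new map, report that the deer selected places where cover was uncertain. Those could be true boundaries, scrub that fits no category, or mislabelled stands.

To test boundaries themselves, trace them from independent aerial photographs and fit distance to edge. A heterogeneity index derived from your combined scores would just count the disagreement again.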